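A hasty reader of a learning experiment may take its most stubborn participants for its most adventurous. Exploration is scored as choosing the less valuable of two options. After the rewards are swapped, however, that option is usually the former favourite, so people who cling to habit score highly.

The general difficulty is that two processes produce the same observation, while the score is named after only one.

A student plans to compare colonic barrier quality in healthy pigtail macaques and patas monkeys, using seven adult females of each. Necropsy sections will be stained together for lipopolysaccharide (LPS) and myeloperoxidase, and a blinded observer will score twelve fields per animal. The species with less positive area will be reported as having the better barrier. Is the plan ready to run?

This score, too, is credited to one process in groups that may differ in another. LPS in the tissue resembles a choice of the poorer option: it may reflect leakage, as the choice may reflect exploration, or it may be held over, as a habit is. Resident cells similarly add myeloperoxidase. The species with more retention or more such cells would be marked down unfairly.

Whether these two differ in that way needs checking, but there is a precedent. Healthy African green monkeys show more of both markers than healthy rhesus, overlapping some with chronic SIV infection, despite continuous epithelium and almost no LPS in peripheral nodes. Local staining alone cannot rank species' barriers.

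The student should revise the plan, recording the stains as baselines for later changes within each species. She should add claudin-3, calculate 100 × damaged length / total length over three or four stitched stretches, and stain axillary nodes for LPS and E. coli. She should call one barrier worse only if it shows more breaks and more spread.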